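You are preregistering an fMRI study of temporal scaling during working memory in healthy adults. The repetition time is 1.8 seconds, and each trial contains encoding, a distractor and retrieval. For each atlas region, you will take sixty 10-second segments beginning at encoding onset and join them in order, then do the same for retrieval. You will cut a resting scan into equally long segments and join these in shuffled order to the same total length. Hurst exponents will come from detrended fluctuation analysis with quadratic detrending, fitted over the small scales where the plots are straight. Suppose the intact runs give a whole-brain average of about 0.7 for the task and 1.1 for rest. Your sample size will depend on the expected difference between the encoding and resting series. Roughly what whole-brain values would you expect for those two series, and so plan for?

Ten seconds at this repetition time is only five or six samples, so each joined series has about 330 points and 59 joins. Quadratic detrending needs windows of at least five or so samples to leave a useful residual. Nearly every window I fit will therefore cross a join, and I cannot simply carry over the exponents of the intact runs.

What becomes of the slow fluctuations that give rest its value of 1.1? Shuffling destroys their order, so at scales spanning many segments the exponent must approach 0.5. Their variance survives, however, as differences in level between segments. The series becomes a string of short, internally correlated stretches separated by jumps. Quadratic detrending cannot remove those jumps, and it shows the crossover to uncorrelated behavior only in windows several segments long. Over roughly five to twenty samples, where I am likely to find a straight plot, the slope should stay steep, probably between 1.0 and 1.2.

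The encoding segments remain in order, but the distractor and retrieval periods between them are gone. Slow variation across those gaps also turns into jumps, which should push the small-scale slope above 0.7. Hemodynamic smoothing within segments favors a steep slope too. The evoked response repeats once per segment and could flatten the plot beyond that length, although its strength will vary across regions. On balance I expect a modest rise, to somewhere between 0.8 and 1.0.

Both series thus acquire similar structure from the cutting, and that probably narrows their difference. If I planned on the intact gap of 0.4 and the real gap were 0.2, I would need about four times as many participants at the same variance. These slopes would also say little about long-range memory.

I will plan for about 0.9 in encoding and 1.1 in rest. I am more confident that both will stay well above 0.5 than I am of the gap, so before registering the sample size I will put the intact runs through this exact procedure with a fixed fitting range.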